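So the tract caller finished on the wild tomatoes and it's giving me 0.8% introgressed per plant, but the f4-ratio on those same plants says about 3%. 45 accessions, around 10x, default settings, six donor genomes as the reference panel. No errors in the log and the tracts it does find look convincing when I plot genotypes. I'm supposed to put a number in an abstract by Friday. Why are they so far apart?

Most likely the caller is missing short, old tracts, which the f4-ratio still counts. Defaults often assume recent admixture, and six donors capture limited diversity. Convincing tracts tell you little about what was missed.

First check that 0.8% counts both haplotypes correctly and uses callable sequence as its denominator. Then look at tract lengths: a pile-up near the detection limit suggests missed tracts. Rerun a few chromosomes with an older admixture time and a looser cutoff, including an unadmixed control.

The f4-ratio could also be imprecise or biased by its references, so get a block jackknife interval and swap the donor and sister populations.

If it holds, write "about 3% donor ancestry by f4-ratio, with 0.8% in confidently called tracts". If it shifts substantially, report only the 0.8%, as a conservative estimate.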